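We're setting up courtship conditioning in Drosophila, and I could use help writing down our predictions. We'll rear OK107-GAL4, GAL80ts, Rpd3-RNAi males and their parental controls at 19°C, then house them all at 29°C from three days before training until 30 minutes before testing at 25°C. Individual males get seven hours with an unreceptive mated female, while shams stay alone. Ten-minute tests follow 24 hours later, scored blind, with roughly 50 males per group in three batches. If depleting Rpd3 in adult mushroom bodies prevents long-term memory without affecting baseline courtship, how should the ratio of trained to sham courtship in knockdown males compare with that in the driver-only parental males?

The ratio should be higher in the knockdown males, close to 1, while the driver-only males should fall clearly below 1. As a rough expectation, the driver-only ratio might be 0.5 to 0.8, and the RNAi-only parental males should look similar.

Seven hours of rejection by a mated female normally produces courtship suppression that is still present the next day. Trained control males will therefore court less than their shams. If the knockdown prevents long-term memory, trained knockdown males will court about as much as their own shams. Since baseline courtship is unaffected, sham scores should be similar across genotypes, and the difference will lie in the trained groups. Rearing at 19°C keeps GAL80ts active through development, and the shift to 29°C releases GAL4 so that the hairpin is expressed in adults before and during memory formation.

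You might wonder whether several days at 29°C could impair memory by itself. However, the parental controls get exactly the same temperature schedule, so a general effect of warmth would not selectively raise the knockdown ratio. To hide the difference, it would have to nearly abolish memory in the controls. That is unlikely at 29°C, a routine induction temperature at which flies still court and learn, and your control ratios will show directly that memory formed. All groups also share the same 30 minutes to settle at 25°C.

For the written prediction, define the ratio as the mean courtship index of trained males divided by that of shams of the same genotype. Predict a memory index, which is one minus that ratio, near zero for the knockdown and positive for both parental controls. Compare the ratios directly, using a permutation test or bootstrap that respects the three batches.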